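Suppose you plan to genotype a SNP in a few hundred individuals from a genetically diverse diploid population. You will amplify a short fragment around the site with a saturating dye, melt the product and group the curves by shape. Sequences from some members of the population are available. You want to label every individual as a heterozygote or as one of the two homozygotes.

**1. Most people would check just the primers' 3' ends for variants. Why does that fall short?**

A heterozygote that is also heterozygous under a primer, even at the 5' end, can give a distorted curve that is hard to call. This happens in pummelo assays and is worth anticipating in other organisms. Align your population's sequences and place both primers so that no base covers a known variant.

**2. How would you recognise trouble, and what would it mean?**

Look for more than one heterozygote shape in the normalised and derivative curves of about two dozen diverse individuals, and keep looking in later samples. The mismatched chromosome probably amplifies less well, although an extra copy of the locus has not been ruled out.

**3. What do you do about a second shape?**

Withhold those calls and repeat the samples beside a normal heterozygote and both homozygotes. If the oddity vanishes, keep the assay, provided sequencing with outside primers confirms every curve group. If it returns, stop scoring that assay and use a spare marker.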